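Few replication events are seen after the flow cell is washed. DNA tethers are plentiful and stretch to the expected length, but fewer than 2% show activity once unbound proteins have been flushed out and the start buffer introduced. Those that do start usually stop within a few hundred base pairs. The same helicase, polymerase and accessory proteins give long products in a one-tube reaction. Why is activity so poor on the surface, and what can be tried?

Most likely, the wash removes a protein that needs replenishing. In a tube, polymerase and accessory proteins continually rebind, so long products can hide short residence times. That would explain both the rare starts and the early stops.

The causes to consider, in order, are:

1. Polymerase or accessory factors are lost. Include everything except helicase and its loader in the start buffer, at the concentrations used in the tube.
2. Helicase loads poorly or falls off. Keep magnesium and its nucleotide in the wash, use only a few chamber volumes and start promptly. Supplying two or three dNTPs also limits primer degradation by proofreading.
3. Proteins stick to the surface or tubing. Use fresh PEG passivation and about 0.1 mg/mL BSA, or preassemble complexes before tethering.
4. The substrate or conditions differ. Correct tether length does not prove an intact fork, so test this exact DNA in a tube, using start buffer at the flow cell temperature. Reduce force, and omit any intercalating dye.

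The quickest test is to flow the complete reaction over the tethers without washing. If it works, omit one protein at a time from the start buffer to find what is being lost. If it fails, add template to the collected outflow. Inactive outflow suggests protein loss, whereas active outflow points to the tethered DNA.

Should washing remain troublesome, record with proteins continuously present, and report lengths as those of replisomes free to exchange components.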